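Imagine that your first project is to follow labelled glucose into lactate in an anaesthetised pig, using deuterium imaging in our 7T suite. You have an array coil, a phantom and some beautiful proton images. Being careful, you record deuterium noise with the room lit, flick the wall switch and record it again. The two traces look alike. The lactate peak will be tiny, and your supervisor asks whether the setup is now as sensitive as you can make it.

You cannot say yet, because you are missing the measurement with the lighting circuit breaker off. A wall control may put out the lamps and leave their electronics running. If those electronics emit near 46 megahertz, you have just recorded the same interference twice. And your proton images, up near 300 megahertz, need not show a trace of it.

So go and find the facilities staff. Ask them to trace and label the breaker, which could be next door in the technical room. Get permission to use it, and establish that you will still have oxygen monitoring, ventilation, emergency lights and the intercom.

Now load your phantom, close the RF door and listen without transmitting. Leave gain and bandwidth alone. Take one recording lit, one switched off at the wall and one with the breaker off, then go round again to separate real changes from drift. Look at every channel's spectrum and standard deviation, and at the covariance between channels.

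The breaker-off standard deviation always goes in the denominator. Call the ratio R. You keep one over R of your signal-to-noise, and buying it back takes R squared times the averaging. If R were 1.25, you would lose a fifth, and scan over half as long again.

I cannot promise you a particular gain, as the practice comes from just one installation. If the wall switch is repeatably as quiet, use it, and test again whenever the lighting changes.

Otherwise, here is your routine. Settle the animal, warn the team about the darkness, shut the door and throw the breaker, however dark the room already looks. Verify that you can monitor the pig. Check a quick noise scan against a breaker-off reference with similar loading, and chase any excess among the pumps, other powered devices and door seal. Restore power only after acquisition, before moving the animal. Treat your prescans and calibration phantoms identically, because phantom coil weights suit the pig only if the noise covariance is similar.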